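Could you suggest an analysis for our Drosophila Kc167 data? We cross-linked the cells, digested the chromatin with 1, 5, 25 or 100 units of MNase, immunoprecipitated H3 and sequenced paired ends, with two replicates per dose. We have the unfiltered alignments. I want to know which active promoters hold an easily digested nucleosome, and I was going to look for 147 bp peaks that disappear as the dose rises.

Build your main profile from fragments under 140 bp in the 1-unit digest, scaled to counts per million (CPM) of those short fragments alone. Fragile nucleosomes are already cut internally at light doses, so a 147 bp search makes their promoters look empty. Including all lengths fails too, because intact nucleosomes swamp the short pieces.

Pool consistent replicates, and normalize the short and 140–200 bp classes separately at every dose. Call candidates from the 1-unit short track and ordinary nucleosomes from the longer class pooled across doses. Keep candidates with at least five fragments that either overlap no ordinary nucleosome or have at least fourfold more short than long CPM at 1 unit.

Then confirm that they fade. Regress log2(short CPM + pseudocount) on log2(dose), using the median of sample medians as the pseudocount, and remove the GC trend with LOESS (span 0.1). Plot score against rank, both scaled 0–1, and take the negative tail until the smoothed slope first drops below one. Report promoters with a hit within 200 bp upstream of the start site.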